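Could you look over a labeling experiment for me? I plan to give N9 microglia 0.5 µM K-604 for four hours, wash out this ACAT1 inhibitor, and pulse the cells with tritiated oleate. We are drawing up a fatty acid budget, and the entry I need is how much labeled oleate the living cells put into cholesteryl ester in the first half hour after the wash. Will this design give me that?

Yes, it will. The pulse misleads when it is used to time recovery of the ACAT enzyme. After K-604 washout, intact N9 cells esterify well above vehicle, while their lysates, assayed in mixed micelles with excess cholesterol, simply return to vehicle activity after about an hour of washout. A recovery question would therefore call for micelles.

Your budget, however, needs the amount of oleate that living cells actually put into ester. Any surge belongs in that amount, whatever produces it, and a lysate assay would leave it out.

Wash the K-604 and vehicle wells in the same way, then give both the same labeled oleate mixture for your 30-minute window. Stop the pulse, extract the lipids, separate them by TLC and count the cholesteryl ester band. Use the specific activity of the added oleate to convert the counts to an amount, and divide by cell protein.

Go ahead with the pulse, and enter the full value in your budget as oleate incorporated into cholesteryl ester, even if it exceeds vehicle.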